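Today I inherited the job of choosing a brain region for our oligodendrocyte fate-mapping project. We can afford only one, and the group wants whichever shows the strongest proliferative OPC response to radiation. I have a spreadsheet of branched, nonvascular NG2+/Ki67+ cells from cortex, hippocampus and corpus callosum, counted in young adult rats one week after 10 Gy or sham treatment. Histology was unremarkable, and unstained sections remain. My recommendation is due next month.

Ranking these ratios as they stand could send us to a region inflated by microglial division. Dividing microglia can be NG2+ and branched in unremarkable tissue, and I should expect roughly eightfold more after this exposure. Gray matter, with its scarcer dividing OPCs, is probably most vulnerable, so the order could change.

I therefore need Ki67/NG2/Iba1 staining in both groups before choosing. I will take confocal stacks at about 0.5 µm spacing and require labeling around the nucleus itself. Anything Iba1+ goes under microglia or macrophages, while nonvascular NG2+/Iba1− cells become presumptive OPCs. Additional NG2/Iba1/PDGFRα sections should show PDGFRα in nearly all of the latter.

I have no dependable contamination figure to borrow, so I will measure c, the Iba1+ share of NG2+/Ki67+ cells, by region and group. Each pooled ratio then gets multiplied by (1 − c_treated)/(1 − c_sham). I will rank those corrected ratios, with both dividing populations per cubic millimeter alongside. Whether the divisions yield oligodendrocytes remains for the fate mapping to answer.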